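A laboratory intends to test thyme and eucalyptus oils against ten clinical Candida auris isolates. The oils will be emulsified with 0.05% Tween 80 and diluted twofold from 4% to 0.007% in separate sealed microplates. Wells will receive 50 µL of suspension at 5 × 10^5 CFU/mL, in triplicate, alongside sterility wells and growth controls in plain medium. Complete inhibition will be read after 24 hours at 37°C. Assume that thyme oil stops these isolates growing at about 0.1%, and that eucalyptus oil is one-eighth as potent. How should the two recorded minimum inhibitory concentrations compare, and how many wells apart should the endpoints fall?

Suppose we get the wrong spacing despite clean sterility wells and healthy growth controls. What could they have missed? Our growth controls lack Tween, so detergent inhibition would be credited to the oils. But Candida tolerates Tween 80 well above 0.05%, and both oils receive the same emulsifier, so this is unlikely to move either endpoint.

Could the oil have left its well? Evaporation could weaken eucalyptus oil, and thyme vapour could inhibit neighbouring cultures. Separate, sealed plates largely close both routes. Modest residual loss might shift an endpoint by one well, but would not erase an eightfold difference.

We could also mistake cloudy emulsion for growth in the richest wells. However, oil tends to rise while yeast settles into a visible deposit, so inspecting the well bottoms should distinguish them.

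Our series runs 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%, and onwards. Thyme needs 0.1%, so we record 0.125%. Eucalyptus needs 0.8%, so we record 1%. We therefore expect an eightfold higher MIC for eucalyptus, with endpoints three wells apart. If those labels precede an equal-volume addition of inoculum, the endpoint wells will be labelled 0.25% and 2%, with the same final concentrations and spacing.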